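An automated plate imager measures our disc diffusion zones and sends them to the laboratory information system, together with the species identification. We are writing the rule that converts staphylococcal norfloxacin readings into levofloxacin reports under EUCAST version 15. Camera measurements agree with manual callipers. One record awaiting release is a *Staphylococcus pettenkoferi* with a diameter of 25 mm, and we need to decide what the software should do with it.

Make the software compare each diameter with the species' typical value before releasing anything. The need follows from a simple description of the reading:

Observed zone = typical zone − loss from resistance, plus ordinary scatter.

A fixed 17 mm rule detects resistance only when the loss exceeds the typical zone minus 17. For *S. pettenkoferi*, that is about 36 − 17 = 19 mm. Yet resistant isolates may lose only 11–14 mm. A perfectly accurate camera will pass them.

The hold threshold must therefore sit just beneath the normal cluster. For this species, have readings from 17 to below roughly 30 mm block release and order a levofloxacin minimum inhibitory concentration (MIC). The 25 mm record qualifies.

Map MICs above 1 mg/L to resistant, with confirmation by a second method, and those above 0.001 through 1 mg/L to "susceptible, increased exposure".

Keep the threshold editable, since 30 mm has little evidence behind it. Plot imager diameters against MICs for this species, taking one isolate per patient, and adjust it to the cluster's lower edge.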